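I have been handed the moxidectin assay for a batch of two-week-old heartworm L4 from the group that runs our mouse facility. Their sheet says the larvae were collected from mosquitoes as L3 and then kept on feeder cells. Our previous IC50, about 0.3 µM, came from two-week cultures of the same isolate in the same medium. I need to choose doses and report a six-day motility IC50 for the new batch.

I will centre the series on 0.3 µM, as usual. I would extend it two to three logs upward if these larvae had developed in a host, since those can be far less sensitive than stunted cultured ones. But this batch went from mosquitoes to feeder cells and has never been inside a mouse. Its rearing matches that of our reference larvae, so the existing IC50 is the right guide.

My doses will be 0.01, 0.03, 0.1, 0.3, 1, 3 and 10 µM, plus vehicle. On a simple curve, that spans roughly 3% to 97% of the full response. Loading wells at 60 or 100 µM would spend larvae on the plateau and invite solubility trouble.

Before plating, I will check that the top dose stays dissolved in complete medium, since moxidectin is poorly soluble. The control will get the highest solvent level used, and I will list concentrations as nominal.

Next I will confirm that the larvae are moving, note their length and moulting, and distribute them evenly among the wells. Some short or partly moulted individuals would be ordinary for culture. I do not need a mouse-reared group to answer this question.

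On day six I will count immotile larvae and fit the percentage as bottom + (top − bottom) × C/(IC50 + C), with C as concentration. I want active controls and observations on either side of 50%. If the response never gets that far, I will report the IC50 as above my highest usable dose. If it does not level off, I will call the number approximate.

Finally, I will label the result as applying to cultured L4. Anyone selecting candidates later would need confirmation in host-reared larvae, but today's job calls for the standard plate.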